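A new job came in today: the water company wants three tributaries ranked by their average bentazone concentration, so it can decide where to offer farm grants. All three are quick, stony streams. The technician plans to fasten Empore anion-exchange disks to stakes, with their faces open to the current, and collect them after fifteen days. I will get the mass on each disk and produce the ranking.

Cover the disks with 0.2 µm polyethersulfone and calibrate them that way: that is what I'll tell the technician. Bare ones can start physically failing after about a week in quick water, leaving me little that is fit to process or rank. They belong in screens of one to four days. That lifetime is uncertain, so we can stake out spares to check. Even covered disks may reach half of equilibrium in six days, so I'll set collection within bentazone's calibrated linear period and repeat deployments to span the fifteen days.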